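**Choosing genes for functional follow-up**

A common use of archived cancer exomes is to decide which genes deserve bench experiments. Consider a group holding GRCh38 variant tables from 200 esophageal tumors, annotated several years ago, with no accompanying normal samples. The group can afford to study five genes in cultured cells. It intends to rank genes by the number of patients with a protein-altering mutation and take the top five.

Such a ranking is especially sensitive to common inherited alleles, since a single overlooked polymorphism can put its gene first. An earlier frequency filter is no guarantee. Even alleles present in most people can be wholly absent from a database release.

Reannotation must therefore precede ranking. Normalize the variants and obtain current frequencies for the relevant ancestry, treating absence as unknown. Delete those exceeding 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or local panels. The exome release is likely to make the largest difference: v4.0 may remove about a quarter more variants than v2.1.1, with other sources adding less. Because this magnitude is not widely established, determine it on a fixed call set as 100 × (new removed − old removed) / old removed.

Next, rank the genes and check the leaders' variants in an additional local resource. Flag any variant whose allele fraction is 40–60% in a majority of carriers, and review the deleted calls for lost drivers. Somatic origin remains unconfirmed until matched normal tissue is tested.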